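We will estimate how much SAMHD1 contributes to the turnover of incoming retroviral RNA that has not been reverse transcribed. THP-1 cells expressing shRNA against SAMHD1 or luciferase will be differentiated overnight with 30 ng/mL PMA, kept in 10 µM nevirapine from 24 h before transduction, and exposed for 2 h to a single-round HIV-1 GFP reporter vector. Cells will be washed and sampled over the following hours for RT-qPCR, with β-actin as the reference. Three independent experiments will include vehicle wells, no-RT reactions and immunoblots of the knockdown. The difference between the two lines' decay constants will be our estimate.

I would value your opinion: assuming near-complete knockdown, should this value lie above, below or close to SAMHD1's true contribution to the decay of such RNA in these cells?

I start from the fact that parallel decay rates add, so subtraction isolates SAMHD1 if the other routes match between lines. A half-life of roughly four to seven hours would mean a total rate of 0.1 to 0.2 per hour, which gives me a scale.

My first concern is that knockdown raises dNTPs, speeding reverse transcription and the accompanying RNase H digestion. That would accelerate loss in the knockdown and push the estimate down. But 10 µM nevirapine is roughly a hundred times its cellular half-inhibitory concentration, is not outcompeted by dNTPs, and vastly exceeds the amount of incoming enzyme. If uninhibited copying consumes genomes at roughly 0.1 per hour, a leak of a few percent adds only a few thousandths per hour. Short products escape more readily, so I would amplify within gag and keep the drug in the washes and chase.

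Could nevirapine inhibit SAMHD1 itself, as high dGTP is proposed to do for its RNase activity? It would need substantial occupancy at 10 µM. It is a non-nucleoside that binds a hydrophobic pocket in reverse transcriptase, with neither the guanine nor the triphosphate that SAMHD1 recognizes, so I see no reason to expect that.

I also wonder about virions stuck on the surface or in endosomes, beyond SAMHD1's reach. If they held half the RNA, they could roughly halve any effect expressed per cytoplasmic genome. They are, however, part of the incoming RNA in both lines, so they mainly define what the number refers to. SAMHD1's RNase activity is also disputed and capsids shield the genome, so there may be little effect to dilute.

I expect your value to lie close to SAMHD1's true contribution to the decay of cell-associated, unreverse-transcribed RNA, and both may well be near zero. A positive value would show dependence on SAMHD1 without proving direct cleavage.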